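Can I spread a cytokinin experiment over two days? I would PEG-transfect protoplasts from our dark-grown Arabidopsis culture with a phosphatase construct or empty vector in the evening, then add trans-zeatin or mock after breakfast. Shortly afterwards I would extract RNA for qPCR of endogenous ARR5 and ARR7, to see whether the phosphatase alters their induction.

You can. The overnight wait matters when the readout is ARR5p::LUCm3 luminescence, which gets brighter yet loses most of its relative response, and so needs a 6-hour rest. You are measuring native transcripts, and ARR5 and ARR7 still rise about fivefold in these cells after a night's rest.

Normalize to a stable reference gene, calculate treated over mock for each construct, and compare the phosphatase with empty vector across independent transfections. Keep your two-day schedule.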